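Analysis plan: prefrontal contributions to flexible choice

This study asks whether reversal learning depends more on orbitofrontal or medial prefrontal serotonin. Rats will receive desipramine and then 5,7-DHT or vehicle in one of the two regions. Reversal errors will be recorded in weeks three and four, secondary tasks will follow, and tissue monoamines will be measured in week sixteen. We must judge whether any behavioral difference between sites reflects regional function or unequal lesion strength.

Lesion strength will be estimated from a parallel cohort collected in week three, with identical infusions and shams for each site. Both regions should then have lost roughly 80 to 90% of their serotonin. By week sixteen, we expect orbitofrontal levels to be near sham and medial prefrontal levels to remain partly reduced. Terminal values could therefore make similarly effective lesions look very unequal.

Each parallel group will contain 16 × (SD/difference)² + 1 rats, rounded up and increased for attrition, giving about 80% power at two-sided 0.05. We will use our laboratory's SD and the expected week-three deficit. Raw serotonin, noradrenaline and dopamine concentrations in both regions will be tested against shams, since neighboring cortex can itself change.

The lesion-by-site interaction in reversal errors will be interpreted alongside these early depletion estimates and their confidence intervals. Week-sixteen concentrations will describe recovery and will not serve as covariates or exclusion criteria. Because the pace of recovery is poorly mapped, claims about secondary tasks will require another collection at the corresponding stage.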